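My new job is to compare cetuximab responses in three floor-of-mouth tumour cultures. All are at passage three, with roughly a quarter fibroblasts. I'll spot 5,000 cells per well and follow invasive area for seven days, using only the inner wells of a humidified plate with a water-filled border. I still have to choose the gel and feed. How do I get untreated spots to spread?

Evaporation is the familiar nuisance over a week, but the filled border and humidity should cover that.

What bothers me is using size as the readout when part of the sample can shrink its surroundings. Cells that pull hard on a mesh draw it inward, so an object can get smaller without any cell dying or slowing down.

My instinct would be to add collagen I, but that hands my fibroblasts just such a mesh. They contract it, probably through integrins, and the gel can be destroyed around day five. I might call the most contractile culture the most drug-sensitive. Even 0.375 mg/mL can't be assumed safe.

So the gel will be pure Matrigel at 4 mg/mL, with the cells spotted on its surface, and the spreading will have to come from the feed. I'll collect medium from passage-four fibroblasts at 80–90% confluence, spin it, filter it and freeze one pool at −80°C. I'll mix that half and half with complete Endothelial Cell Growth Medium 2, and take untreated wells from all three cultures through day seven to confirm that they invade and the gels hold.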